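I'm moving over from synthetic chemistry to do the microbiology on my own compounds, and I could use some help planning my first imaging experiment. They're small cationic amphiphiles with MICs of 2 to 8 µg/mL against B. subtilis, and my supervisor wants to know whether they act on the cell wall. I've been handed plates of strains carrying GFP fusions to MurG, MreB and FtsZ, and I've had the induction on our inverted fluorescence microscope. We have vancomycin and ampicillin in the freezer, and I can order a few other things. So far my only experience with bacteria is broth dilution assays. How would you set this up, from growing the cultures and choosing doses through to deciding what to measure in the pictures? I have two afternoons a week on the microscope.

I'd start by checking for membrane damage, because cationic amphiphiles often cause it, and it can displace all three fusions without any direct effect on the wall. Order DiSC3(5) for depolarisation, propidium iodide for permeability, and gramicidin and nisin as their respective controls.

- Grow each strain overnight, checking whether it needs an inducer. Dilute 1:100 into your MIC medium and shake at 30 °C to an OD600 of about 0.3, allowing three to four hours.
- Treat at 1 and 4 times MIC, alongside solvent, vancomycin, ampicillin, gramicidin and nisin. Check growth curves first, and include a dose that slows growth by 50 to 70% without lysis for the fusions.
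- At 10 and 30 minutes, put 1 µL on a 1.2% agarose pad. Image within five minutes, because oxygen starvation also moves these proteins.
- Take phase contrast and fluorescence images at 100× with fixed settings, aiming for 100 cells per condition on three separate days.
- In Fiji, measure length, width, and the fraction of cells with bulges, diffuse MreB or FtsZ rings.
- Score large MurG patches, small spots and cytosolic signal separately, since both depolarisation and wall inhibitors can cause patches. Small spots tend to survive depolarisation but vanish with vancomycin, while nisin adds cytosolic signal. These are only clues, so check them against your controls.

Spend week one on controls, week two on the dyes, and then try the fusions with one compound, staggering doses by ten minutes.

Depolarisation within minutes points to the membrane. Bulging or stalled MreB filaments (compare images 30 seconds apart, ignoring clumps) without early depolarisation suggests the wall, which I'd confirm with HADA, a fluorescent label for new peptidoglycan.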